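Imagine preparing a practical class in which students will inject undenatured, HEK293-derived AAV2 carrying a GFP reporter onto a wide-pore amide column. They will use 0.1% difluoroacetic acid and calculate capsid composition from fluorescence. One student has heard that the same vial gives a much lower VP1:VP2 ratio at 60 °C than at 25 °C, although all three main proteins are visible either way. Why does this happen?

Question 1. Is the student right, and what lowers the ratio?

Yes. VP1 and VP2 overlap at 60 °C, so integration attributes a portion of VP1's signal to VP2. The numerator loses what the denominator gains, roughly halving the ratio and sometimes swapping their ranking. The same misallocation occurs in each run, so good repeatability offers no protection.

Question 2. Why does a cooler column separate them better?

Cooling makes the proteins elute later and brings the dip between them close to baseline. The physical reason is less certain: the proteins could be spending more time in the water-rich layer at the column surface, or they could be adopting different conformations.

Question 3. How should the class measure its GFP vector?

Students should integrate VP3, the small peak behind it, VP1 and VP2. Each area, divided by the sum of the four and multiplied by 60, gives apparent copies per capsid. An intermediate 45 °C would still take about a quarter off the ratio, so set the class instrument to 25 °C.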